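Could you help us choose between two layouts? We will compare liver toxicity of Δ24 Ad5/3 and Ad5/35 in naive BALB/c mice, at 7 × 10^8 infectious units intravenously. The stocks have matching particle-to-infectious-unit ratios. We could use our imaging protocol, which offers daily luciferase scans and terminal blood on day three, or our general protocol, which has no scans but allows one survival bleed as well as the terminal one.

Unequal capsid loads would be most people's first concern, but your matched ratios remove it. Look instead at what the imaging layout follows: it tracks a proxy repeatedly and damage only once. A proxy for one source of harm says little about a second source, and if that second one acts briefly, a final measurement misses it too.

Luciferase reports gene expression, the process linked to late liver injury. It doesn't report the rapid death of Kupffer cells, the liver macrophages, which accompanies an early enzyme rise and is probably caused by capsids. With your vectors, that rise can resolve by day three, and severalfold differences in signal need not predict toxicity. You could end up calling both safe, or blaming the brighter one.

Use the general protocol. Put the survival bleed at about 12 hours and the terminal one at 48–72 hours, for vehicle controls too. Run ALT, AST and LDH, because early ALT may be similar across capsids, and image separate animals if you need expression data. Neither bleed is enough alone: findings conflict between labs, and some vector and strain combinations cause severe late injury. Verify the pattern for your stocks in small staggered cohorts covering 6, 12, 24, 48 and 72 hours.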